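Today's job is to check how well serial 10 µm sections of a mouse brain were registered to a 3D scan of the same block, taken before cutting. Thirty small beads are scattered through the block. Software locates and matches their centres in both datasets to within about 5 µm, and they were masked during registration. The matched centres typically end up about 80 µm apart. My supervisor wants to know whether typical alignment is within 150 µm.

The natural measure is target registration error, so I first ask how good the reference points are. When an expert picks anatomical landmarks by eye, the distance includes her choice of spot and section, and can mostly reflect her mistakes. That is when it pays to give both her and the algorithm a simulated stack with known transforms.

Here the points are physical beads located to about 5 µm, which is far too little uncertainty to account for gaps of 80 µm. They were also masked, so the registration had no chance to fit them. They are independent fiducials, and I can use the ordinary calculation as it stands.

For each bead, I'll take its section position p, apply the estimated mapping T, and compute |T(p) − q| in micrometres, where q is its centre in the scan. I'll report the median, spread and maximum, and look at overlays around the worst beads.

I can tell my supervisor that typical registration error at the beads is about 80 µm, comfortably within the requirement.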